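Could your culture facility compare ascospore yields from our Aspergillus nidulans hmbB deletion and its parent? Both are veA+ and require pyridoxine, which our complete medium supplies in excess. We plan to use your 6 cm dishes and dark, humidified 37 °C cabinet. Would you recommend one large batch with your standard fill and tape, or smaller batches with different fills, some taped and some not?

A vitamin shortage is the usual concern when auxotrophs are asked to fruit, but your supplement covers that. The larger issue is that one batch would give two different strains only one environment in which to prove themselves. Whichever happens to be better adapted to it gains an unearned lead. In mice, for instance, a protein vaccine can seem useless beside an mRNA vaccine when both go into muscle, although the same dose works in the abdominal cavity.

Our fill and tape would fix the air supply much as that design fixes the route. Your parent tolerates either closure, so it would look fine while we probably reported far too low a yield for the mutant.

We recommend the smaller batches. Cutting off more air does not always encourage selfing. In 9 cm dishes, hmbB deletions form tiny, nearly barren cleistothecia when taped, or when unsealed at ordinary depth. They form some of normal size on 40–45 mL left unsealed, apparently preferring moderate oxygen restriction.

The same depth in our dishes takes about 18–20 mL, but their ventilation may differ, so that needs testing. We would run that fill unsealed, our standard fill with and without tape, and deep unsealed 9 cm dishes as a reference. Colonies will need free edges, because the large bodies develop at the perimeter. Please allow four to six weeks for abundant spores, and choose four if you need any alive, as viability declines throughout.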